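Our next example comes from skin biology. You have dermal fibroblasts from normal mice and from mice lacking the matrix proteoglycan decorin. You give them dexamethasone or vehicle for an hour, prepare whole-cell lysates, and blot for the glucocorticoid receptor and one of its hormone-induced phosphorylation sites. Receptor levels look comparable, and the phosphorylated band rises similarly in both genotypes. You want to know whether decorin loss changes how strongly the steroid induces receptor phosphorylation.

Dexamethasone crosses the plasma membrane and binds its receptor in the cytoplasm. That tells us which denominator to use.

Remember when a matrix knockout makes phospho/total hard to read. If the ligand stays outside, as a protein growth factor does, it meets only the receptors on the surface. The knockout can change that share while leaving the total alone, and so conceal a change in activation. There you would biotinylate parallel unstimulated dishes and report phosphorylation per surface receptor alongside the overall value. Our steroid, however, needs no surface pool to reach its receptor. Dividing by a surface measurement would be meaningless, so we use ordinary phospho/total.

Let's go through it. First, make sure that the cultures were at matched density and received the same dose, solvent and exposure time, ideally in steroid-depleted medium. Second, confirm that the lysis buffer contained phosphatase inhibitors and extracted the nuclei, since the activated receptor moves there. Third, quantify both bands within the linear range of detection, and divide the phosphorylated signal by total receptor for each sample. Fourth, subtract each genotype's vehicle ratio from its dexamethasone ratio. Fifth, divide the knockout's induced value by the wild-type value from the same experiment. Finally, repeat with independent cultures, and report the average with its uncertainty, together with total receptor normalized to a loading control.

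Suppose that comparison comes out close to one, with a narrow interval. You may then read it just as it appears: decorin loss has little or no effect on induced phosphorylation at this site, at this dose and time. If you also care about transcription, measure a target gene. For the question we asked, the usual blots are the right experiment.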